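A microbiologist who finds most of a pathway's genes naturally assumes that the pathway is there. Yet stool from people with short bowel syndrome can contain several bile acid conversion genes and almost none of the products. Other bacteria probably contribute similar genes, so a more exclusive gene should decide.

Chromatin researchers similarly locate the silencing complex HUSH through one component, MPP8. But MPP8 also occupies the genome without HUSH, and its signal can climb while the complex departs. In both cases, a second source appears to keep the indicator present when its supposed owner is missing.

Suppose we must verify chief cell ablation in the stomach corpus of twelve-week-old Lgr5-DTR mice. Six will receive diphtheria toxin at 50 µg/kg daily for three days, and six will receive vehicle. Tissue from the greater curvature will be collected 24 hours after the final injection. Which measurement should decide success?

The obvious candidate, Lgr5, earned its reputation in undamaged glands, and damage can change who expresses a gene. Chief cells correspond to the absent pathway or complex, and surviving cells to the second source. We could therefore overestimate what remains and reject well-ablated mice.

Indeed, Lgr5 mRNA can show no decline here despite near-total chief cell loss, apparently through induction in the remaining gland and isthmus. In situ hybridization detects those transcripts too. Laboratories report differing results, so compare Lgr5 with cell counts in a pilot.

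Stain for gastric intrinsic factor (GIF) and count positive cells per vertically sectioned gland. Calculate each mouse's depletion as 1 − (its count ÷ the vehicle mean). Start with 80–90% as a provisional threshold, and confirm histologically that the cells are missing.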